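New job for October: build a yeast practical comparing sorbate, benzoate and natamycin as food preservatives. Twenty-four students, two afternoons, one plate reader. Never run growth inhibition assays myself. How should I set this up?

I'd have twelve pairs each test all three preservatives against baker's yeast in one 96-well plate. Set up on afternoon one, incubate at 30 °C for 24 to 48 hours, then resuspend, read OD600 and estimate MICs on afternoon two.

- Use YPD buffered to pH 4.5 with citrate, because sorbate and benzoate work mainly as undissociated acids.
- Run eight twofold dilutions in triplicate, from final concentrations of 20 mM potassium sorbate or sodium benzoate and 20 µg/mL natamycin (fresh DMSO stock, kept dark).
- Use 200 µL per well at a starting OD600 of 0.01, with untreated, solvent and uninoculated controls.

Rehearse in September to adjust the ranges and collect backup data. If the sessions are a week apart, spot yeast on preservative agar instead and refrigerate once grown.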